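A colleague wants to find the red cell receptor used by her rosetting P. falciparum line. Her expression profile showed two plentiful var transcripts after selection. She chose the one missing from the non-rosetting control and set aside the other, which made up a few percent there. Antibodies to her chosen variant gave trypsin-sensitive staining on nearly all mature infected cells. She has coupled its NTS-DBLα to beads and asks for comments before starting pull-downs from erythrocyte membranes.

The receptor search depends on bait that has not yet been shown to mediate rosetting. Her evidence places the protein on the selected cells, but a passenger displayed with the real adhesin would give the same results. The pull-downs could then yield months of irrelevant hits. A few percent in the control was no reason to discard the other transcript.

She should make the second NTS-DBLα now, along with both adjacent CIDRs as comparators. She should compare erythrocyte binding by flow cytometry, starting at 100 µg/ml for an hour on ice, with known binding and nonbinding domains. IgG against each NTS-DBLα should then be tested on rosettes at 0.1–100 µg/ml for an hour at 37°C, beside an irrelevant IgG.

She should also stain both lines for both variants. Co-display rests on few observations, so any overlap needs cross-adsorption and two-color confirmation.

The right bait is the variant supported by staining, binding and disruption together. One that fails both functional tests would make a useful negative control.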